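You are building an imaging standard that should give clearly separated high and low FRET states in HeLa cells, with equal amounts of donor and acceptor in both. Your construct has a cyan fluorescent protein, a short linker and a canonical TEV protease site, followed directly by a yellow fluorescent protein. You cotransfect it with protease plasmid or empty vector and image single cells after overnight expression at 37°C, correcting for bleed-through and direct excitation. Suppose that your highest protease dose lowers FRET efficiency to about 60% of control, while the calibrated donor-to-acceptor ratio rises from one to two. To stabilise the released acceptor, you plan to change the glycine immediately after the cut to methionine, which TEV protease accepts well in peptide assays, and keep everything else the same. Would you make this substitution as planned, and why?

A doubled donor-to-acceptor ratio means that about half the yellow fluorescence is missing, although both proteins are made as one chain. Could donor unquenching explain it? Even with no correction for quenching, that would require a starting efficiency near 70%, which is implausible for this pair. Poor maturation or bleaching should also affect the empty-vector cells. Loss of the released acceptor is therefore credible, especially as an exposed N-terminal glycine can mark proteins for degradation in human cells.

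The FRET value tells me something separate. Efficiency averaged over donors depends on how many still have an acceptor attached, and it hardly matters whether a detached acceptor survives. At 60% of control, roughly 60% of my sensor remains uncut. If every released acceptor disappeared, the ratio would be about 1.7, reasonably near what I see. So I appear to have two problems, since only about half the sensor is cut at my highest dose, and nearly all the acceptor it releases is lost.

Methionine might cure the loss, but even a perfect rescue would leave the low state at about 60% of the high one. The residue I would be changing also forms part of the protease's recognition site. Acceptance in a free peptide does not guarantee equally fast cutting right beside a folded protein, in cells at 37°C that keep making fresh substrate. I have no spare protease dose to cover a slowdown.

If cutting did slow, less acceptor would be released and destroyed, and the ratio would move towards one. That would look like successful stabilisation while my two FRET states drew closer together. I cannot be sure methionine would do this, but I have little reason to expect it to improve the separation.

I would therefore not make the substitution as planned. I would use serine, the other canonical residue, followed by a short flexible spacer to improve access. That is a reasonable bet rather than a certain fix, so I would check cleavage and acceptor survival by immunoblot before adopting the standard.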